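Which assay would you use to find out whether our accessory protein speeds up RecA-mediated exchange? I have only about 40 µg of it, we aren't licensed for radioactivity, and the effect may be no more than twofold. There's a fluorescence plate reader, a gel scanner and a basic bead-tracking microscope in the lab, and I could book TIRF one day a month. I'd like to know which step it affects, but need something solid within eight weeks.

I'd use a fluorescent oligonucleotide exchange assay in the plate reader. It uses little protein and gives enough replicates to establish a twofold effect, which would be hard with two TIRF days or a new bead assay.

1. Order an unlabelled invading strand of about 60 nucleotides and a matching duplex with a fluorophore and quencher facing each other at one end, so displacement raises the signal. Include a heterologous strand as a control.
2. Start with 20 nM invading strand, 0.5 µM RecA, 10 mM magnesium acetate and 2 mM ATP with regeneration at pH 7.5. Preincubate for ten minutes at 37 °C, then add 10 to 20 nM duplex, using 25 µl in low-binding 384-well plates.
3. Lower the temperature or RecA until the half-time is several minutes, since an already optimal reaction can hide stimulation.
4. Titrate your protein from about 10 to 500 nM, keeping its storage buffer constant. For a 40 kDa protein, a 200 nM well takes 0.2 µg, so half your stock covers 100 wells. Freeze single-use aliquots.
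5. Compare initial rates in triplicate on three days. Include your protein without RecA and without ATP, because nuclease or annealing activity can mislead you.
6. Vary the order of addition. Stimulation that disappears with fully preformed filaments suggests loading, particularly if it is stronger when SSB reaches the DNA first. If it persists, label the invading strand and its complement for FRET to follow pairing. Faster pairing points to synapsis, while faster displacement alone points later, although the reader may not resolve these.

Allow two weeks for setup without your protein, four for measurements and two for confirming the products on a deproteinised gel.

If oligos show nothing, try φX174 three-strand exchange on a stained gel. It separates joint molecules from finished products and can reveal effects on long-range branch migration that short substrates miss. I'd save TIRF for following up a clear result.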